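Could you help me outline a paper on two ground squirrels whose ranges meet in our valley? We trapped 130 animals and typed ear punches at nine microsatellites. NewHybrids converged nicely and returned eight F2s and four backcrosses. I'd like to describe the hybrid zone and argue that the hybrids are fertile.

Twelve of 130, on only nine loci, is about the tenth that NewHybrids can miscall among pure animals, probably because allele lengths match by chance. Your zone may not exist. That rate is thinly established, so measure yours: simulate parentals from pure references, analyze them identically, and multiply the fraction called hybrids by 130. Twelve must clearly exceed that. Then check that the same squirrels stay flagged in Structure (K = 2), in subsets, and with and without references. Ideally, confirm them with thousands of SNPs. Until then, write "putative hybrids" and omit fertility.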